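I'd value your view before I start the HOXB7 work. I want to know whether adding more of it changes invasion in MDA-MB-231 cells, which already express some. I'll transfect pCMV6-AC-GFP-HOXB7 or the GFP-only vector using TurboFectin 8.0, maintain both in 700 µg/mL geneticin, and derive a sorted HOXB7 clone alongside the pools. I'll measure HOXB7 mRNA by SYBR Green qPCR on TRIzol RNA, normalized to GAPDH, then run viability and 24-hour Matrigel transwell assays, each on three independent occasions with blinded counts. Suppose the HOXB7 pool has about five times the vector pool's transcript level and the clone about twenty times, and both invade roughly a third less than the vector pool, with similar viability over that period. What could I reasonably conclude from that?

Your comparison rests on the vector pool, so I first wondered whether transfection, GFP or geneticin might shift its endogenous HOXB7. They might a little, but both pools undergo the same treatment, and you measure expression against that treated control. To create a fivefold gap, selection would have to affect the two pools very differently, which is unlikely. A shared shift would leave the comparison intact.

Clonal variation matters more, since individual MDA-MB-231 clones can easily differ in invasion by a third. However, your pool averages over many integration events and shows the same reduction, so a peculiar clone is a poor explanation. Similar viability also argues against simply having a third fewer cells available to cross.

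The remaining limit is that this vector normally produces GFP-tagged HOXB7, and transcript abundance needn't track active protein. That affects how precisely you can describe the dose. Nothing here suggests that the tag reverses its function, and a western blot and nuclear fluorescence would confirm an intact, correctly located fusion.

You could reasonably conclude that expressing additional HOXB7 from this construct modestly reduces Matrigel invasion in MDA-MB-231 cells under these conditions, without an evident loss of viability. The similar effects at fivefold and twentyfold are compatible with a plateau, although one clone cannot establish a dose response. The result would not separate reduced motility from reduced matrix penetration, or show that endogenous HOXB7 suppresses invasion, which would need a knockdown.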